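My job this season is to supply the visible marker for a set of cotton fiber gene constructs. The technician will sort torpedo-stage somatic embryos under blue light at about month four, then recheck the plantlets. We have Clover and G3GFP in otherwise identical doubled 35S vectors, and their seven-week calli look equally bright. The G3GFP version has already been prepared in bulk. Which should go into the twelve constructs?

The sorting happens in embryos, so a tie in callus cannot settle this. G3GFP tends to lose brightness as cotton differentiates, whereas Clover keeps it with the same vector and promoter. Using the convenient stock could have our technician throwing away transgenic embryos. I will build with Clover.

That preference comes from qualitative evidence in a single cultivar, with insertion effects still possible. I can check it by keeping several independent lines of each existing construct going. At callus, torpedo and plantlet stages, I will use identical camera settings, subtract the signal of matching empty-vector tissue, and divide the G3GFP value by the Clover value.

A consistent decline would point to the variant. Bright Clover embryos would also dispose of the idea that doubled 35S is simply off at month four. Should both go dim, the promoter and tissue need attention.

Before calling anything untransformed or silenced, I want PCR and a western blot. For the plantlet check I will specify young leaves, because older ones can look dull despite holding plenty of Clover.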